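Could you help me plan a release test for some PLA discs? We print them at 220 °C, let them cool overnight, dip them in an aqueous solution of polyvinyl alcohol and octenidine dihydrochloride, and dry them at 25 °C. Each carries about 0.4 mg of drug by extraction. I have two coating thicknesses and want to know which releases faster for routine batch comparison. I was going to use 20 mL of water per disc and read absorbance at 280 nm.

Water is a reasonable choice for these discs. It becomes misleading when octenidine itself passes through a melt at around 220 °C, which can leave it poorly soluble and call for a surfactant medium. Your drug goes on after the plastic has cooled and dries at 25 °C, so it never meets that heat. Complete release would give only 0.02 mg/mL, far below the salt's solubility in water.

1. Put replicate discs of each thickness in separate capped vessels with 20 mL water, at 37 °C and 100 rpm.
2. Withdraw 1 mL at 5, 15 and 30 minutes, then at 1, 2, 4, 8 and 24 hours, replacing it with warm water. The early points matter because thin coatings can empty quickly.
3. Read against aqueous standards, using discs with drug-free coatings as blanks.
4. Multiply the current concentration by 20 mL, add the drug removed in earlier samples, and divide by the measured content.
5. Extract the spent discs to account for the remainder.

Then compare the curves directly, for example by the time taken to release half the load.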